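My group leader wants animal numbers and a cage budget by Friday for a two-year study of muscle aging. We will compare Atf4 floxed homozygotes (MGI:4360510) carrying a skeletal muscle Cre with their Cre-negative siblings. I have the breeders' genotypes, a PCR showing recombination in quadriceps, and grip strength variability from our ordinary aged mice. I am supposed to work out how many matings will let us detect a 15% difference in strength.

Any power calculation presumes that the groups differ in ATF4, and these may not. This allele reportedly behaves as a knockout without Cre because the cassette spoils its first splice donor. Deletion would then add nothing, however many mice I ordered. Poor homozygote survival would also wreck my breeding estimates. Only one colony underlies that warning, and muscle protein was not examined, so I will budget for a check first.

We will sequence the insertion junctions and intercross Cre-free heterozygotes, comparing homozygote yield with 25% and noting weight, eyes and survival. Above all, we will stress myoblasts from homozygous and wild-type littermates with thapsigargin, confirm Xbp1 splicing, and blot ATF4. I want the induced homozygote signal over the induced wild-type signal, both corrected for background and loading.

Expression within the wild-type range, normal mice and protein loss after Cre would release the aging budget. Reduced expression means paying for a wild-type arm. If only wild types show a band, I will cost a validated replacement allele. Friday's numbers will be marked provisional.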